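A rat that ignores a filament pressed against its chin might hastily be declared numb. But if the filaments were chosen for paws, the stiffest may simply be too soft. While the animal is eating, its chin often needs more force to provoke a flinch.

A mouse cell that fails to stain for the protein LRRK2 invites a similar mistake. The stain works on human cells, but mouse levels are probably too low to clear the background. The biology is unrelated, yet in both cases the test's range ends before the subject's response begins.

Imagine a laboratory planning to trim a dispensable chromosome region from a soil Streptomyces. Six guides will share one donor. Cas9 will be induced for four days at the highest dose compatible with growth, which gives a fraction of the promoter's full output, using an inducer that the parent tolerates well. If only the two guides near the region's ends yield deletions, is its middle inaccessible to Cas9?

That would be an absolute claim drawn from one restrained test. The induction is the soft filament, and the central guides, like the mouse cells, may have activity too slight to register. A modest difference in efficiency could be published as a protected stretch of chromosome.

A stiffer filament is easily chosen, while more Cas9 is toxic. Still, growth arrest need not mark the limit for editing. Myxococcus xanthus survives much stronger induction for one generation, and guides that gave nothing can then produce deletions, probably because Cas9 was limiting.

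For Streptomyces this remains a suspicion. To test it, grow cultures uninduced, pulse for about one doubling at a few doses around five times the arresting level but within the parent's tolerance, and plate without inducer. Measure survival and confirmed deletions beside uninduced and mild controls, screening about 300 colonies per guide before calling any ineffective.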